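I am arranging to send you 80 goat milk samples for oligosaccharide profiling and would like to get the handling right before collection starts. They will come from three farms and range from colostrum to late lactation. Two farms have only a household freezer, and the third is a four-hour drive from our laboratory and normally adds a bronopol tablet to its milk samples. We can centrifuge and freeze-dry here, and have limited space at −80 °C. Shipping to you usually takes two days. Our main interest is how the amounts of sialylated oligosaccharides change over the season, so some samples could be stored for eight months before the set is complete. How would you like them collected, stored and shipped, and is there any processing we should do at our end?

Please freeze the milk whole on the farm, move small aliquots to −80 °C, and ship on dry ice. There is no need to centrifuge or freeze-dry, since defatting and extraction are more consistent when done together before analysis.

At each collection, take about 10 mL from a complete, well-mixed milking at the same time of day, ideally following the same goats throughout. Record the animal, farm, date, kidding date, parity, milk yield and any mastitis. For colostrum, note hours since kidding, as concentrations fall quickly. These records matter because lactation stage can easily be mistaken for a seasonal effect.

Chill samples immediately and freeze within about two hours, since bacterial enzymes and souring are the main threats to sialylated sugars. Household freezers are fine for up to about a month. Keep the tubes at the back, in an insulated box with frozen gel packs once they are solid, to buffer defrost cycles.

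Ask the third farm to fill our tubes without bronopol. It is unlikely to harm the oligosaccharides, but all farms should be treated alike. They should also freeze on site and transport frozen. If that is impossible, same-day delivery on wet ice is acceptable. Keep and flag any sample that does get a tablet.

At your laboratory, store two 1 mL aliquots per sample in screw-cap cryovials, which will fit in two freezer boxes. Having the farms fill these directly from the mixed sample avoids a thaw. Eight months at −80 °C is fine, and the remainder can stay at −20 °C as a reserve. Freeze several aliquots of one pooled milk at the start, too, as a control across analytical batches.

Send one complete set on a Monday or Tuesday with about 10 kg of dry ice in a thick-walled, vented box, allowing for four days in transit. Email the sample list and tracking number, and keep the duplicates until the results are back.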